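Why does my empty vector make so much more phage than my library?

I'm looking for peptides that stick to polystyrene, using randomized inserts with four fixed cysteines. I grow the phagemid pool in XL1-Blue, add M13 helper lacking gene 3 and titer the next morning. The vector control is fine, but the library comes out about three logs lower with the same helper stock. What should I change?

Best answer: Try packaging in an F-negative host. XL1-Blue has F pili, which may let released phagemids spread harmful inserts between producers. That explanation remains unconfirmed, but an empty vector would never reveal such a problem.

Purify the library plasmids and electroporate them into DH5alpha already carrying the helper as a plasmid, since cells without pili cannot be superinfected. Three transformants per clone retain about 95% of an even pool. Let them recover, grow overnight at 32°C with both antibiotics, and check whether the titer improves. Reserve F-positive cells for cloning, titering and recovery after panning.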